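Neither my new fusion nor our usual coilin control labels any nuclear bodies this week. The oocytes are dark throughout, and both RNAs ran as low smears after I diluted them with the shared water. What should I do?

Your RNAs are almost certainly degraded, and RNase in the shared water is the likeliest cause. Discard those dilutions and don't judge the new fusion yet, since the control failed too.

1. Open certified nuclease-free water, fresh tubes and filter tips, and clean your pipettes and bench.
2. Run the undiluted stocks on a fresh denaturing gel beside an RNA ladder. Sharp bands mean the stocks are usable. If the ladder also smears, replace the gel reagents and rerun.
3. On the same gel, include intact RNA incubated in each water for 30 to 60 minutes at 37°C. Smearing only with the shared water confirms the source.
4. If the stocks are degraded too, transcribe new capped RNA with fresh reagents. Clean the linearized templates by phenol-chloroform extraction and ethanol precipitation first, because minipreps can carry RNase A.
5. Inject verified coilin RNA and your fusion into separate groups of healthy oocytes, using new needles and your usual dose, and look after 24 to 48 hours.

If intact coilin RNA still gives nothing, check that the needle delivers and the capping reagents are good, then try another batch of oocytes.

Keep single-use RNA aliquots at -80°C and your own supply of water, and warn whoever else uses that bottle.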